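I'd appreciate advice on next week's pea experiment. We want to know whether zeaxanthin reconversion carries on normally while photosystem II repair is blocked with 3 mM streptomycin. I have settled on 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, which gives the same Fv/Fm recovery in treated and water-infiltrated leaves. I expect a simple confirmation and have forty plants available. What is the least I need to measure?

Leaves with the same Fv/Fm can be reconverting zeaxanthin at different speeds. Streptomycin can slow that reaction even under your mild conditions, despite the epoxidase being encoded outside the chloroplast. The influence looks indirect and may depend on the repair block more than on the extent of damage. Your minimum is therefore a pigment series from both treatments.

Infiltrate dark-adapted leaves for one hour. Harvest before the light, as it ends, and after one, two and four hours at 10–20 µmol photons m⁻² s⁻¹. At each harvest, allow five minutes of darkness, take Fv/Fm, and freeze the leaf for HPLC.

Work out 100 × (Z + 0.5A)/(V + A + Z), where the letters stand for zeaxanthin, antheraxanthin and violaxanthin. Look for a shared peak followed by lingering de-epoxidation in treated leaves. Spend a few plants on a pilot, then replicate enough to detect about ten points, treating that size as provisional because the evidence is narrow. Reserve others to verify uptake, which should abolish Fv/Fm recovery after harsh light in the cold.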